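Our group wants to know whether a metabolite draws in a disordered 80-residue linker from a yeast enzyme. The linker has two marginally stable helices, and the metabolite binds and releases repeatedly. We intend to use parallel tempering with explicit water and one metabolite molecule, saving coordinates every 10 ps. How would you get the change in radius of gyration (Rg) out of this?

Repeated release makes it tempting to let the system be its own control. But the intervals between encounters aren't assigned at random. If encounters last longer in certain states, a limited record of the intervals can underrepresent those states. A metabolite that clings to a folded-back linker would leave you an overly open reference, and you would overestimate how much it draws the chain in.

That is probably what happens in REST2 simulations of a smaller disordered protein, where seemingly converged unbound frames can be about 1 Å larger than the isolated chain, explaining all of the apparent compaction. Whether your linker behaves likewise needs checking.

Set up a second simulation of the linker alone, with the same force field, box and temperatures, and similar length. Subtract its Rg from that of your bound frames, defined by heavy-atom contact within about 6 Å. Compare the unbound frames with it as well, and use independent repeats to see whether any mismatch persists. Also plot size against helical content, since binding could favour a compact helical state without shifting the mean.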